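Whatever clings to a thing you purify is liable to be counted as part of it. Select antibodies against membranes from brain vessels, and many may recognise the matrix, the scaffolding outside the cells. It came along with the membranes, so its binders pass for cell binders.

Or take a spectrum of the brain pigment neuromelanin. So little dissolves that loosely attached compounds stand out, even after washing, and their peaks get credited to the pigment. Both times, being recovered together is mistaken for belonging together.

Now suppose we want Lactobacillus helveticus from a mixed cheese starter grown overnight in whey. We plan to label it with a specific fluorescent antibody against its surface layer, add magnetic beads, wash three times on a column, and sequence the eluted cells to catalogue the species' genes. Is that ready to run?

Here, too, identity rests on what comes out together, and anything attached comes too. The lactobacillus is our membrane or pigment, and adhering starter bacteria would lend it genes it doesn't have.

For this species that is a suspicion. With Lactobacillus acidophilus, though, neighbours do ride through the column despite a specific antibody, apparently held by surface proteins, and trypsin can release them while sparing fluorescence and capture.

So run a pilot first. After bead binding, wash away any serum and split the sample. Give half 0.25% trypsin-EDTA for 15 minutes at 37 °C before the column. Compare by cytometry, plating and sequencing: foreign cells should decline while target recovery holds. If recovery drops, shorten the digestion.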